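How would I know that a selection rule was losing things, if I only examined what it kept? I've been reading about sorting B cells with mutated antibody genes. Requiring the surface marker GL7 does yield mutated cells, but misses others, which probably shed it as they mature. Simply dropping the requirement admits mostly unmutated cells. More generally, a rule can fit the typical case perfectly while excluding an entire class, and only the rejects reveal it.

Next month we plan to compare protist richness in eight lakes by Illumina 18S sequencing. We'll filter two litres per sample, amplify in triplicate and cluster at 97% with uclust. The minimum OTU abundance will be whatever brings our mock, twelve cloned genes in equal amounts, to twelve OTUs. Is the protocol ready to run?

Its only test of success uses cases that pass comfortably. High abundance is my GL7, and rare protists are the real cells that lack it. I suspect that we'd undercount them, making the lakes with most rare species look ordinary. The evidence I know concerns bacterial 16S, so I need to inspect our own rejects. As with the B cells, removing the rule would admit rubbish, but I have the option of producing less rubbish upstream.

I'll amend the protocol so that the cutoff is never raised merely to reach twelve. After dropping OTUs with one or two reads, we'll try 0.005% of total reads, a borrowed convention, and several values around it. With lake names hidden, we'll look among the discards for credible protists abundant in a few samples, and go lower if we find them. A mock still several-fold too rich will mean checking for chimeras and contamination, and replacing uclust with mothur or a denoiser, which should leave far fewer false sequences.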